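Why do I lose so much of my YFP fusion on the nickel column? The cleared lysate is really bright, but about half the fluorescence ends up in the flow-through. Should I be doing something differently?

Most likely the column is overloaded or loaded too fast, or some YFP has been cleaved from the tagged part. To tell which, mix some flow-through with fresh resin for 30 minutes.

If it binds, use more resin and batch bind for an hour at 4 °C.

If it doesn't, run it unboiled on SDS-PAGE beside the eluate and image the fluorescence. A band near 27 kDa suggests free YFP, which is no loss to chase. Add protease inhibitors and work quickly in the cold.

If it's full length, check that the buffer is pH 7.5 to 8, with no EDTA, little DTT and at most 10 mM imidazole. Failing that, the tag is probably hidden, so lengthen its linker or move it to the other end. Before recloning, check the flow-through by size exclusion, since sonicating E. coli may, though not always, leave bright aggregates in cleared lysate. If it runs in the void, try expressing cooler.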